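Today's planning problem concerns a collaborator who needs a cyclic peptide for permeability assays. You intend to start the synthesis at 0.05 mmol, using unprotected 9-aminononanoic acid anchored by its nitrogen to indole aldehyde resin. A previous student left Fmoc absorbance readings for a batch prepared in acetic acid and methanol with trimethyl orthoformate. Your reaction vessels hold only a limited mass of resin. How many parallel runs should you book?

First remake the resin with a large excess of 3 Å molecular sieves replacing the orthoformate. Even in acid, sieves can load about three times as much, so the inherited readings could make you overbook. Keep excess amino acid dissolved in 3:2 acetic acid/methanol, allow 5 g of sieves per 150 mg of resin, and take them out before cyanoborohydride reduction, which needs venting in a hood. Because the ratio is not firmly established, measure the fresh loading. Divide 0.05 mmol by it, divide by grams per vessel, and round up.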